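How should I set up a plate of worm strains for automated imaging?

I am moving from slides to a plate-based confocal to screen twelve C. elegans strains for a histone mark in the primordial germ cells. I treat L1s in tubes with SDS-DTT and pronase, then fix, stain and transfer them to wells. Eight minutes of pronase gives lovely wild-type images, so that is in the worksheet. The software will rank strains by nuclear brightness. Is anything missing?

**Best answer:** A well's brightness reflects both the mark and how much antibody got inside. Even without known cuticle defects, some strains open after 7 minutes of pronase, others need 15–30, and an occasional one resists 30. Eight minutes could turn slow strains into false hits, while a long digestion could destroy fast ones.

Replace that worksheet time with a visible endpoint:

1. Start with similar pellets, about 5 µL each. After SDS-DTT and washing, add 100 µL of 15 mg/mL pronase E in egg buffer at room temperature.
2. Pass each suspension through a 25-gauge needle a few times per minute. Stagger tubes so you can keep up.
3. Every few minutes, examine 1–2 µL from each under a dissecting microscope.
4. As soon as fragments and dustlike single cells increase, stop that tube with 900 µL L-15 containing fetal bovine serum. Record the time, wash and fix.

These timings come from one laboratory, so pilot all twelve strains. Have the software flag animals with unstained somatic nuclei, and count a blank strain that stayed intact at 30 minutes as a technical failure.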